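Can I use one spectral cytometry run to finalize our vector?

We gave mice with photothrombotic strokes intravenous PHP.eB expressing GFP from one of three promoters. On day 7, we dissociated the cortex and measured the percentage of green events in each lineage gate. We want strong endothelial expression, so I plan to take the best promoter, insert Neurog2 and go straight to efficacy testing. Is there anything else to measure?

Best answer: Neurog2 goes in only after your last measurement, so none of the vectors you ranked is the one you will use. A transcription factor can change the endothelium that PHP.eB enters through. Even with capsid and promoter fixed, adding one can turn abundant vascular labeling into almost none. Evidence across cargos is sparse, so Neurog2 needs its own test.

Build your leading candidates with Neurog2-GFP and inject stroked mice using the efficacy protocol's dose, route and timing. Keep GFP-only arms in stroked and healthy animals. Repeat the panel around days 3 and 7 and at your endpoint, dissecting core, border and contralateral cortex separately. Record absolute counts along with frequencies. Confirm with sections stained for Neurog2 and cell markers, since adult neurons survive dissociation poorly, and add lineage tracing because Neurog2 may alter identity.

Also sort CD31-positive cells without a GFP gate and assay cargo RNA and vector genomes. A dim population may still express your factor. Pick the promoter from the results obtained with Neurog2 on board.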